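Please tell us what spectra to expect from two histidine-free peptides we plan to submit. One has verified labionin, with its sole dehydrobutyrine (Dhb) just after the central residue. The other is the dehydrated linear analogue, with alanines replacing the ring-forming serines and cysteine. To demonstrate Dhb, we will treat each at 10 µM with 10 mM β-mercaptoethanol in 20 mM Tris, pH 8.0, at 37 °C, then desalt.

Tris can suppress ionization, but your desalting will remove it. The important difference is that one reactive group is presented in two geometries, relaxed and constrained. Constraint can move a group toward its product's shape, sometimes helping more than crowding hinders. Your two Dhb residues may thus respond very differently, tempting you to call the linear sample undehydrated and the cyclic one unfinished.

Expect the linear peptide to show no adduct, and the cyclic one to be about a third labelled after an hour and mostly labelled after five. Labionin can strongly activate the Dhb next to its quaternary carbon, probably by distorting it, though these estimates rest on just one scaffold.

Send aliquots from both times, plus untreated samples. We will confirm the linear peptide's dehydration from its untreated mass, since absent labelling cannot exclude Dhb. For the cyclic peptide, read a single, growing +78.01 Da peak as consistent with activated Dhb, with no need to invoke residual dehydroalanine.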